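Antibodies measure available binding sites, so whatever blocks a site can pass for a shortage of protein. Users of several of our services need to allow for this.

In interaction assays, the sugar-coated protein α2δ1 can seem to accompany just one of several receptor subunits. Probe a different part of it, and it turns up with the others as well. Sugars possibly shield the first site on some of the molecules, making a shared association look exclusive.

In cytometry, T cells undergoing programmed death lose nearly all staining by one antibody to ADAM10, a surface enzyme, although its cutting activity increases. Changed membrane lipids probably turn the site out of reach. Both assays become blind to a particular population.

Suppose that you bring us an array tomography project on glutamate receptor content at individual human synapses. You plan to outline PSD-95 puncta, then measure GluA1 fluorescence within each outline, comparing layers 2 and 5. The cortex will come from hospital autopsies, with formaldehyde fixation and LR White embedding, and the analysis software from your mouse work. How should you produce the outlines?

One marker decides which objects get measured, and it will be used in a new kind of specimen. If its site is unavailable there, those objects vanish from the analysis. Your postmortem PSD-95 could be the overlooked population, like the shielded α2δ1 or the enzyme on dying cells, although no common mechanism is established. The software would miss real synapses and outline background specks, making receptor content look falsely low.

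We advise starting with PSD-95 clone K28/77. The familiar K28/43 performs well on mouse and surgical cortex, but its labeling in identically processed autopsy cortex is sparse and essentially nonspecific. Siblings K28/77, K28/74 and K28/37 all retain synaptic labeling. Send us blocks from several study donors so that we can titrate these on serial 70 nm sections with synapsin. Rank them by synapses detected per volume and by the fraction of their puncta that are synaptic, and draw your outlines with a clone that does well on both.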